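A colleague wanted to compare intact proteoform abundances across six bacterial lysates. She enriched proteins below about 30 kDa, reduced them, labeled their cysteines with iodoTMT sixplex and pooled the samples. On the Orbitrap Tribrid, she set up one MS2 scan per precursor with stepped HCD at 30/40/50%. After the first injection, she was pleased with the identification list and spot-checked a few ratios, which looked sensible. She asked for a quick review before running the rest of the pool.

The acquisition should change before she continues. An intact proteoform needs far more energy to release reporters than to give useful sequence fragments. Her settings may deliver all six channels for only about a quarter of cysteine-containing identifications. A spot check will miss this, because the ratios that exist can be accurate.

The essential change is to acquire two MS2 scans per precursor: CID at 25% normalized energy for identification and HCD at 80% for reporters. She should expect roughly 30% fewer identifications but up to about twice as many quantified proteoforms.

She can budget with quantified count = identifications × cysteine-containing fraction × reporter completeness. Completeness starts near 0.25–0.3 for her current method and only about 0.6 with two scans. A reasonable cysteine-containing fraction for identified bacterial proteoforms is 0.4, well below the proteome-wide share.

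She should also use FAIMS with stepped compensation voltages, which can raise the yield substantially and reduce ratio compression. More negative voltages favor smaller proteoforms. A 2 m/z isolation window is a good start, since widening it admits more interference and narrowing it sacrifices quantifications for little benefit.

In processing, she should combine reporter intensities from all scans sharing a deconvolved precursor mass within 10 ppm and 30 seconds, including unidentified scans. FLASHDeconv does this. Only cysteine-containing proteoforms with all six reporters belong in the final table, and reporters on cysteine-free ones suggest co-isolation. If depth remains inadequate, she can fractionate the pool, at a steep cost in instrument time.

These energies and estimates rest on limited evidence from one instrument, so a pilot comes first. She should count completeness among its cysteine-containing identifications and update the formula. Separately, she can measure compression by mixing a proteome labeled at known ratios with a second labeled equally across channels.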